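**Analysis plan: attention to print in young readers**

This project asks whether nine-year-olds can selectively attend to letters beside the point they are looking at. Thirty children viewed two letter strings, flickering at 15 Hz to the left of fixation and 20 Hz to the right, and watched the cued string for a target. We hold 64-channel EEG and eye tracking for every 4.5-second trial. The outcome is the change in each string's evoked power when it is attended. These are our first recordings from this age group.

The customary analysis uses electrodes with the greatest pooled response, which can miss attention effects located elsewhere. Modulation may be ipsilateral to a string whose response peaks contralaterally. Its location in these children is unknown, so we will search both hemispheres.

We will omit the first 0.5 seconds, detrend and Fourier transform the rest, and calculate |mean(F)|² from each condition's complex trial coefficients at the tag. Each child will contribute one attended-minus-unattended map per string.

Paired t-values passing p < .05 will be summed over neighbouring electrodes of the same sign, with neighbours connected across the midline. In each of 2,000 permutations, we will randomly reverse the signs of children's whole maps and retain the greatest absolute cluster sum. Observed clusters must exceed the 97.5th percentile in absolute value, which corrects for two strings.

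Both condition maps will be shown beside their difference. Simple gain predicts matching shapes, whereas displacement suggests an altered topography. We will not interpret clusters as exact boundaries or brain sources.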